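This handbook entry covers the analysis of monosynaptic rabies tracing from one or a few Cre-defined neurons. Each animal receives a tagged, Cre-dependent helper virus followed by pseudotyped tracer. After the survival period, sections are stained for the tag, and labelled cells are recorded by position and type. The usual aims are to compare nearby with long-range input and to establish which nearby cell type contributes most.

Do not treat every tag-negative labelled cell as an input. Without Cre, helpers can still express enough TVA to admit tracer, even with a split-ATG design and proper pseudotyping. The resulting cells lie near the injection and can be as numerous as one starter's labelled local inputs.

1. **Run several no-Cre animals.** Match virus batches, doses, coordinates, sampling and survival time. This is the essential step, because background depends on your conditions and accumulates with time.
2. **Count both groups alike.** Record local cells excluding starters (L) and distant cells (D) in experimental brains, and local cells (B) in controls. Compare their spatial spread, and confirm that controls lack distant labelling, because the correction assumes this.
3. **Subtract locally only.** Calculate (mean L − mean B)/mean D. Leave D alone, since leaky cells apparently have too little glycoprotein to spread tracer that far.
4. **Bootstrap animals in both groups.** Both contribute uncertainty to the approximate interval. Avoid logarithms, as corrected counts may be zero or negative.
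5. **Repeat with the highest control count, Bmax.** Calculate (L − Bmax)/D per brain, because any animal may have above-average background. If L ≤ Bmax, call its local labelling indistinguishable from background. Keep that brain, since dropping low counts inflates the mean.
6. **Challenge any dominant cell type.** For a type with count C, use (C − Bmax)/(L − Bmax) where L exceeds Bmax. This assigns all background to that type, the least favourable case.
7. **Review brains without a clear starter.** A few local cells and no distant ones after long survival probably represent background alone, so do not assume a starter died.
8. **Report raw, control and corrected values.** Claim only what survives. Without controls, present the raw ratio as an upper estimate and make no claim of local dominance.

Subtraction cannot identify individual true inputs, Bmax is not a strict ceiling, and tracing samples inputs incompletely and perhaps unevenly.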